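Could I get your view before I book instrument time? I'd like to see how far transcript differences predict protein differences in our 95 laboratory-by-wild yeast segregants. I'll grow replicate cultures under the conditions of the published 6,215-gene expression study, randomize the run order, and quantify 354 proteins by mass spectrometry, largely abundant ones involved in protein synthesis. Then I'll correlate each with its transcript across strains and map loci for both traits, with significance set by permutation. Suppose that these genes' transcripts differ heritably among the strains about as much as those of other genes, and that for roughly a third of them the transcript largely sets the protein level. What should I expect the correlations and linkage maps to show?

Let's start with what the method relies on. Peptide quantification grew up on samples sharing a protein sequence, with peptides assignable to single proteins, and correlation also needs real variation among those samples. We can check each property against this cross.

First, we might worry that abundant protein-synthesis genes have transcripts too steady to predict anything. That would matter if their spread approached the measurement error, but you have stipulated ordinary heritable variation, so the choice of genes does not remove our signal. Error will still shrink the coefficients. With rough reliabilities of 0.6 for each measurement, a true correlation of 0.8 appears as about 0.5, comfortably above the threshold of about 0.2 for 95 strains. Reliabilities would have to fall to around 0.25 before we missed half of these strong relationships.

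Next, our strains do not all share one sequence. A wild-allele amino acid change can make a reference peptide vanish, mimicking a local protein locus. However, the parents differ at roughly half a percent of nucleotides and these proteins are highly conserved, so only a small minority of peptides should be affected. We can drop those using the parental sequences. Similarly, ribosomal paralogs share peptides, so we should use unique ones or treat each pair together. Both problems affect particular genes without overturning the overall pattern.

So we should expect roughly a third of the genes, around 120 or somewhat fewer, to show clear positive correlations, with the rest weak or near zero and a modest overall average. For the transcript-driven group, strong loci should tend to appear in both maps with the same allelic direction, while the others will more often show transcript-only or protein-only loci. Limited mapping power will make the overlap incomplete even where control is shared, so we should also compare allelic effects at each detected locus. I would book the time.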